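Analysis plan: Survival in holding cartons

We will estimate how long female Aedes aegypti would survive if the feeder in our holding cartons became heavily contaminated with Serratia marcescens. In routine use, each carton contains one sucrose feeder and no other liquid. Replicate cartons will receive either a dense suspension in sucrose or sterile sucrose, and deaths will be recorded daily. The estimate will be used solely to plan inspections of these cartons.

Separate drinking water prolongs the lives of female Aedes aegypti fed dense S. marcescens, by much more for certain strains than for others. A claim about a strain's virulence would therefore call for groups with and without water. Our question, however, concerns cartons in which the feeder is the only drink, so offering the suspension alone reproduces exactly the conditions we care about.

We will keep the single feeder, plot Kaplan-Meier curves for contaminated and sterile cartons, and report median survival for this housing, with intervals that treat the carton as the replicate.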